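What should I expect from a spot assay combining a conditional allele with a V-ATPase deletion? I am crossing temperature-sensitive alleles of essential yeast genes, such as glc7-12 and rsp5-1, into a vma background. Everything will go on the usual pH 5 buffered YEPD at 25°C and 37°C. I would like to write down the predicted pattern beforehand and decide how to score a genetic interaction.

Predict that the glc7-12 and rsp5-1 single mutants will grow at both temperatures, and that their vma double mutants will grow very poorly at 37°C. At 25°C, the glc7-12 double should look like the vma single.

It is tempting to predict no growth at 37°C for anything carrying a temperature-sensitive essential gene, but your medium suppresses both alleles. One affects a phosphatase and the other a ubiquitin ligase, so a gene need not have an obvious connection to pH for this to happen.

I would proceed in this order.

1. Find out what is restrictive. Put each conditional mutant beside wild type on buffered and unbuffered YEPD at both temperatures. If the mutant grows at 37°C only on buffered plates, you have suppression. If it grows on both, check its identity and your incubator.
2. Put wild type, both singles and the double on the same pH 5 plates, using independent spores isolated at 25°C. Confirm the vma strains by their poor growth at pH 7.5.
3. Set wild-type fitness to one. With no interaction, the double's fitness should be about the product of the singles' fitnesses on that plate. Suppression works in your favor, because a product of zero would leave no further defect to detect.
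4. Measure the protein's function directly, since growth does not show that everything is restored. For Glc7, shift the double and the vma single to 37°C for two hours in pH 5 medium. Look for loss of Pma1 ubiquitination and a return of surface Pma1 toward wild-type levels in the double. Use FM 4-64 uptake to exclude a general endocytosis block.

The evidence is qualitative and limited to these two alleles, so do not count on wild-type colony size, and let step 1 decide for other alleles or backgrounds. The mechanism is unknown. To distinguish acidity from potassium or osmotic effects, vary pH at matched salt concentration.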